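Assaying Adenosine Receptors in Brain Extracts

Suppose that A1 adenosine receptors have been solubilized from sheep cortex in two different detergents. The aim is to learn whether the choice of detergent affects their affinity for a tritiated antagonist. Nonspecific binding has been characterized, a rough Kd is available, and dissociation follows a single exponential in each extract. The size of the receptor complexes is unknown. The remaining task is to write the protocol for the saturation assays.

Set the incubation time from a long binding time course in each detergent. The familiar allowance of five dissociation half-lives assumes that the sites keep the same properties throughout the assay. If they drift toward lower affinity, binding can climb above its equilibrium value and take hours to descend. An early reading then overstates affinity or capacity, even with single-exponential dissociation and an equilibrium Hill coefficient close to 1.

The M2 muscarinic receptor, extracted from Sf9 cells with digitonin, illustrates the scale. At 30 °C its [³H]N-methylscopolamine binding is greatest at about 20 minutes, then drops to a value that is constant between 9 and 21 hours. A 3-hour assay reads high, and about 15 hours is appropriate. Slow redistribution is the likely explanation, though a role for oligomers is unproven. Whether an adenosine receptor does anything similar must be measured.

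First, choose concentrations under, around, and over the rough Kd. Measure specific binding every few minutes for an hour, and again at 3, 6, 9, 15, and 21 hours. Keep sampling even when the curve first seems to level off.

Second, describe any rise and fall with B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), estimating the final level P along with the amplitude A and both rates. Readings after the maximum exceed P by a fraction of roughly (A/P)·exp(−k_slow·t).

Third, and most important, judge a decline by its destination. One that stops well above zero favors redistribution, and shortening the assay to avoid it would bias the result. One that continues suggests inactivation.

Fourth, select a time at which the measured curves have reached their final plateau at every concentration.

Finally, run an independent saturation assay for that duration and verify that the time-course endpoints lie on it. If loss of an unstable fraction could still explain the plateau, test whether a late, saturating addition of antagonist restores binding. Sites of lower affinity should fill, but denatured sites will not.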